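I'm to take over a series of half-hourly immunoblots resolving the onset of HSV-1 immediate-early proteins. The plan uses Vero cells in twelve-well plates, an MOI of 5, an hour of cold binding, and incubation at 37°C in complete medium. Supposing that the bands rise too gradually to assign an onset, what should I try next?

All my control over timing sits at the first step. Any process with variable delays further along will lose its alignment, and making that first step stricter cannot cancel delays that haven't yet occurred.

My instinct would be an acid wash to exclude late entrants. But HSV-1 expression stays staggered even when genomes enter nuclei together, probably because much of the variation develops inside. An acid wash, though untested, acts earlier still. I could lose weeks on it while my lysates went on mixing stages and making induction look slow.

So I'll leave entry alone and move to 39°C, which narrows reporter onset most. I'll also raise the MOI to about 20, which closes the gap between the earliest and median cells even though nearly all are already infected. After an hour at 4°C and one cold PBS wash, I'll warm rapidly, checking a dummy well, and hold at 39°C alongside matched mocks. A parallel 37°C series should tell me whether my native proteins benefit too.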